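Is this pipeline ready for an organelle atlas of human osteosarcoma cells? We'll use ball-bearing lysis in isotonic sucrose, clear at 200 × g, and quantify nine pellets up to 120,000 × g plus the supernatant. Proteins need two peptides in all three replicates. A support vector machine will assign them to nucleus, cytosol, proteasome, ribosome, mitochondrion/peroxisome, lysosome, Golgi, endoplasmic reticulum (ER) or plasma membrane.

Your class list decides what can be resolved before any data exist. Such lists tend to follow which things contaminate each other in a purification. Profiling asks less than purification does: two populations need only rise and fall differently across the fractions.

You have given mitochondria and peroxisomes one label, presumably because they share pellets. The classifier can't return a distinction you haven't offered it, so you would lose the peroxisomal proteome even if your measurements revealed it.

Gentle lysis followed by fine pelleting steps can give these two clearly different profiles in osteosarcoma cells, more so than an 8–18% iodixanol gradient. That probably reflects size, as a particle twice as wide sediments four times as fast, all else being equal. The pairs more likely to need merging are peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion.

Keep the bench protocol, but start with separate labels. Labs don't all agree on these separations, so test yours in a pilot. For each pair, divide the mean Euclidean distance between marker sets by the mean within each set, using full normalised profiles. Merge where the ratios are near one, then check cross-validated F1 scores.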